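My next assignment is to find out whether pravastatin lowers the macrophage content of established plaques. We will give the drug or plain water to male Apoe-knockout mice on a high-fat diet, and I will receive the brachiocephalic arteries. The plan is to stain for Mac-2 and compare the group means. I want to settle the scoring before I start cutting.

Mac-2 won't be enough. It overlooks most CD68-positive cells in advanced mouse plaques, and fewer after pravastatin, so a real drop could vanish from my comparison.

I'll co-stain for CD68 and Mac-2, with nuclei labeled and matched IgG controls, and count whole plaques in three to five sections per mouse. For each arm I'll report CD68 content and, separately, the proportion of those cells positive for Mac-2. Smooth muscle cells can pick up CD68 too, so I'll word my conclusion in terms of CD68-positive cells.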